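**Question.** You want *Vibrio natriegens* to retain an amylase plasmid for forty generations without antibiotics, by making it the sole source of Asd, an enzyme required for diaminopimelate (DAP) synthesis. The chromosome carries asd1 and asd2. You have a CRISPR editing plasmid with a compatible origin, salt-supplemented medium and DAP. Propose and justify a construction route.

**Model answer.** The two plasmids might be expected to displace each other, but their origins are compatible.

The real risk is any stage at which survival depends on a substance arriving from outside. Biological coverings vary in permeability, so delivery can fail unnoticed. In tadpole tails, RNA stains enter a freshly cut supporting rod but struggle once the wound seals, making expression seem to fall.

Here DAP must cross the cell envelope. If it cannot, double mutants die for lack of wall material, and successful editing looks like failure. Indeed, DAP feeding appears not to rescue this species, although poor import is only a suspected explanation.

I would therefore complement before the final deletion. First delete asd1, which needs no supplement. Introduce the amylase plasmid carrying constitutive asd1, without the asd2 guide target or homology arms. Then delete asd2 while selecting for both plasmids, which should require no DAP. Verify by sequencing and PCR from outside the arms, cure the editing plasmid, and measure retention over forty antibiotic-free generations.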